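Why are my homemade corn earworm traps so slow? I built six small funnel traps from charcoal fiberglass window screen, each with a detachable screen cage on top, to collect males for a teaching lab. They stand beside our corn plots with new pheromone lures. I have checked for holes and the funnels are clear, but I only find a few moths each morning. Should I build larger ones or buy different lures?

Try making them brighter first. Pheromone draws males into the area, but they appear to use their eyes as well, even after dark. Charcoal screen offers little contrast with corn leaves, and a bigger dark trap would have the same weakness.

Put white cheesecloth around the outside of three of your traps, with one piece on the funnel and another on the cage so it still detaches. Give all three the same thickness of the same cloth, and don't cover either funnel opening. Keep the bait centered in the entrance and the trap out of the leaves, and replace the cloth once it turns gray. Yellow fabric is a reasonable alternative because brightness probably matters more than hue.

I would expect more moths, but the benefit is inconsistent even on standard wire cones, so I can't give a figure for your design. Pair each covered trap with a dark one, bait them identically, and switch their places daily. Judge by both the numbers caught and each trap's proportion of its pair's catch that night.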